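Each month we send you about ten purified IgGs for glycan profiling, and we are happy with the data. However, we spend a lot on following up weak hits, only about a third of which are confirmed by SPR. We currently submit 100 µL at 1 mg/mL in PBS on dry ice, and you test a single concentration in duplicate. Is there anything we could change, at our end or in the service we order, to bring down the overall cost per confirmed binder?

Start by adding a stabilizer before freezing. Freezing IgG in plain PBS can create false but selective-looking array signals, probably through aggregation or partial unfolding.

- Measure the concentration, then add one volume of 1 M trehalose to four of antibody (0.2 M final, 0.8 mg/mL IgG) and freeze single-use aliquots. For possible glucose binders, where trehalose might compete, use 1% BSA, keeping some BSA-free for SPR. Neither is a repair for damaged stock. Keep protein A acid exposure brief too.

- Include an isotype-matched negative antibody, purified and frozen identically, and request a secondary-only control, so recurring background signals can be dropped. Analytical SEC can reveal aggregates, but a clean trace doesn't exclude damage. Ask us to flag artifact-prone spots using fresh and deliberately stressed control antibody.

- Keep the initial screen, then ask us to retest antibodies with weak hits at three or four concentrations, such as 1, 5, 25 and 100 µg/mL. Your current 100 µg should normally cover both rounds. Prioritize hits that rise with dose and are supported by related glycans, since artifacts can titrate too.

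- Review the SPR format. Arrays allow bivalent binding, so real hits can be missed when free glycan flows over captured IgG. Flowing IgG over immobilized glycan is a fairer confirmation, although it gives only an apparent affinity.

Before changing the order, compare past confirmed and failed hits, as a simple signal-to-background cutoff may remove many failures for free. Freezing may explain only some, so send a few fresh preps split into unfrozen, PBS-frozen and trehalose-frozen portions. Then ask us to quote for a titration trial on about ten previously tested antibodies. The extra step pays if it costs less than the SPR runs it avoids while retaining your confirmed binders.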